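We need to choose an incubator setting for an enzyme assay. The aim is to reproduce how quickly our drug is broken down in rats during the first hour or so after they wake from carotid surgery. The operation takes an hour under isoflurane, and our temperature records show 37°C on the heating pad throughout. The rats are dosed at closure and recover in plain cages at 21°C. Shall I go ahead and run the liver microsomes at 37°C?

Temperatures recorded on a heating pad do not describe recovery, because thermoregulation can remain impaired after isoflurane has cleared. At 21°C, expect even vehicle-treated rats to fall to about 34.5°C roughly 45 minutes after waking. An assay at 37°C alone would therefore probably overestimate breakdown during your window. Run it at both 34.5°C and 37°C to bracket the rate. The dip varies with strain and room, so log a few rats every five minutes with implanted sensors, then set the incubator from their measured temperatures.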